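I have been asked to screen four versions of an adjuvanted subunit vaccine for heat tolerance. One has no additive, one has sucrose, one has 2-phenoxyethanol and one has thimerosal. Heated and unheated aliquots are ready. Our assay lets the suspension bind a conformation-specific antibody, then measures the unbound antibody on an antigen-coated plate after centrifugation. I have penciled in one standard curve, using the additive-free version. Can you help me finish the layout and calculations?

Make room for four reference curves, one from the unheated aliquot of each version. Spinning removes adjuvant but leaves dissolved additives with the antibody. Thimerosal can reduce the maximum absorbance and change the slope without any heating, possibly by harming the antibody or plate coating. Your single standard could mistake that weaker color for surviving antigen.

Place each reference, stored at 4 °C, beside its heated partners and dilute them all alike. First fit the four references freely with four-parameter logistic curves, and compare their plateaus and slopes. Up to 1% 2-phenoxyethanol is less likely to interfere, but let versions share a standard only if their unheated curves coincide.

Next, fit each heated series with the plateaus and slope locked to its own reference. Divide the reference EC50 by the heated EC50, both in nominal antigen concentration, and multiply by 100 to get percent remaining. Inspect the residuals for a shape mismatch.

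Normalizing common-standard results to their starting values is an unreliable shortcut, because differently shaped curves produce an error that varies with concentration. Its size is not established, though calculating both ways will show how much the choice matters here.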